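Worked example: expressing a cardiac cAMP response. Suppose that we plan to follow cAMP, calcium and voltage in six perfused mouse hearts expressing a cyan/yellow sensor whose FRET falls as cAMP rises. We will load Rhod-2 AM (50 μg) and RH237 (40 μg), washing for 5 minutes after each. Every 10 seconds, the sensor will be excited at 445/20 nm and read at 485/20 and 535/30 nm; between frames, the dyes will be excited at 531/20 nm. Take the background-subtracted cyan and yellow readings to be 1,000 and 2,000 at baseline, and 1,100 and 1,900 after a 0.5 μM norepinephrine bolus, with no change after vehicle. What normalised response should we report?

Since FRET falls as cAMP rises, I want cyan divided by yellow, which goes from 0.500 to 0.579.

Could the dyes distort that? Both can absorb sensor emission, especially yellow, but steady absorption multiplies a channel by a constant that cancels on normalising to baseline. Dye washout would cause drift, and the flat vehicle response argues against that.

Could they add light, particularly as norepinephrine enlarges calcium transients? Rhod-2 is weakly excited at 445 nm and emits near 580 nm, largely beyond the yellow band's 550 nm edge, while RH237 emits much further into the red. The 531 nm light is off during sensor frames. Even a calcium-dependent leak of 20 yellow counts would shift the answer by only about one percentage point. Leakage also would not explain cyan rising while yellow falls, which is what reduced FRET predicts.

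I would report a normalised cyan/yellow ratio of (1,100/1,900)/(1,000/2,000) = 1.158, or a 15.8% increase over baseline, indicating a rise in cAMP. I would calculate it for each heart before averaging, and describe it as a sensor ratio change rather than a percentage change in cAMP concentration.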